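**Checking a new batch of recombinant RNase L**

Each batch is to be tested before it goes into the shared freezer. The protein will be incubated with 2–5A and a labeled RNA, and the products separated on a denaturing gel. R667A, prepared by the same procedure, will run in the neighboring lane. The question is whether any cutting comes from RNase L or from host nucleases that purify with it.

1. Use R667A as the sole mutant control. Its failure to rescue a cellular phenotype would call for other variants, because one seemingly inactive mutant, Y312A, restores suppression of migration where R667A cannot. Here the readout is cleavage in a tube, so that ambiguity doesn't arise.
2. Match protein amounts and incubation times, so that contaminants have an equal chance to show.
3. Include wild type without 2–5A, since RNase L needs its activator.
4. Accept the batch if activated wild type cuts the RNA and both controls leave it intact.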